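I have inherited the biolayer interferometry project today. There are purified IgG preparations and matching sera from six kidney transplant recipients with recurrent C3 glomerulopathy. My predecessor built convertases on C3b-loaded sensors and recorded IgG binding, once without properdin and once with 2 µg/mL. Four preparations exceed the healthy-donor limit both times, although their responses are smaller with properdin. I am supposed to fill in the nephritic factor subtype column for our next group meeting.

My first impulse is to write "independent" four times. But these responses only show binding at less properdin than blood contains. An antibody that stabilizes only without properdin could do that too, on a sensor as on a plate. The smaller responses cannot decide it, since independent antibodies also lose binding. For now I will enter the values and "undetermined."

I need function first, for all six.

I will mix each serum equally with normal serum to restore C3, build convertases on rabbit erythrocytes with C5 blocked, and develop lysis in a second step. Each time course gets a partner containing Salp20, at 6.25 µg/mL of undiluted serum, to block properdin.

Controls must be back at background before I score, so I expect to use 30 and 40 minutes ordinarily and 50 and 60 with Salp20. My ratio is mean patient lysis over mean lysis of matching pooled normal serum from that run. Each condition gets a cutoff of the healthy-donor mean ratio plus three standard deviations, after I check for outliers, because donors can carry activity themselves.

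Activity in both conditions means independent. Activity only with Salp20 means inhibited, and activity only without Salp20 means dependent. I will confirm with the IgG in normal and properdin-depleted serum, comparing magnitudes because purified inhibited antibodies can work weakly in normal serum.

Then I will return to the sensors and assemble convertases with zero, 0.5, 1, 2 and 4 µg/mL properdin, going higher to bracket half-maximal inhibition (IC50). I will subtract C3b-only responses, normalize to zero properdin and fit three-parameter logistic curves. Inhibited antibodies should have lower IC50 values, but the evidence is thin and ELISA figures may not transfer. I must compare estimates and confidence intervals with functionally typed IgG on this instrument. Function will settle anything intermediate.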